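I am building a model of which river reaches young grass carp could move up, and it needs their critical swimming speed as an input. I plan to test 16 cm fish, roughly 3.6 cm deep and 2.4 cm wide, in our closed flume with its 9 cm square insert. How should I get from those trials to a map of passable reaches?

Change the section first, or your map could mark passable reaches as barriers. Each fish presents π × 3.6 × 2.4 / 4, or 6.8 cm², over 8% of your insert. That satisfies the usual 10% rule, but near 9% these carp tire at speeds almost a quarter below those at 2%, even with their tails clear of the walls. Standard solid-blocking correction leaves about four fifths of that deficit. Divide 6.8 by 0.02 to get 340 cm², about 18.5 cm square. Make that section six body lengths long, straighten and calibrate its flow, and build the map from speeds measured there.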